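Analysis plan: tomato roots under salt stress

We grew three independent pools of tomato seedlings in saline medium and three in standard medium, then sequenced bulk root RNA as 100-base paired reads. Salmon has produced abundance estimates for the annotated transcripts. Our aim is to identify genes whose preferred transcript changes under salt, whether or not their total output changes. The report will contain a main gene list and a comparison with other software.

**Inputs.** We will requantify with Gibbs sampling, import through catchSalmon, and keep two matrices: raw estimates and `catch$counts / catch$annotation$Overdispersion`. The second discounts the noise from reads shared between isoforms, which ordinary count models handle poorly.

**Primary test.** Using edgeR 4.6 and limma 3.64 or newer, we will put the divided matrix and gene identifiers through DGEList, filterByExpr, normLibSizes, glmQLFit and diffSplice on the salt coefficient. We will rank genes by topSplice's Simes P-values. This route should combine good power with false discovery control at our sample size.

**Comparisons.** DEXSeq will receive divided counts, as would limma, and will test genes only, because its transcript tests remain liberal. We will give satuRn raw estimates, since division degrades its ranking. It finds little with five or fewer replicates, so its silence will not overrule diffSplice. We omit DRIMSeq, whose excess false positives survive division.

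**Verification.** Support comes from mouse-based simulations, and experience elsewhere is mixed. We will confirm that division raises the prior degrees of freedom and brings ambiguous transcripts onto the variability trend.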